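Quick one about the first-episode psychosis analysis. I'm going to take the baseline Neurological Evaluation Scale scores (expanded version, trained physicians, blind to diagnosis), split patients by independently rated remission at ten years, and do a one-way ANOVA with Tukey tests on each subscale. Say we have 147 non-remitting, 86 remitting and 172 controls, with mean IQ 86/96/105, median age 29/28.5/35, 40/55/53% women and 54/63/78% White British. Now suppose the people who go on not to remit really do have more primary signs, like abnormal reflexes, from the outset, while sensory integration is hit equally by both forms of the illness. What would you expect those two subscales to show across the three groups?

The main complication is that the groups differ in more than illness course. Age is nearly identical between the patient groups, and older controls would, if anything, narrow the patient-control gap. Differences of 15 percentage points in sex and nine in ethnicity would need very large effects on scores to matter.

IQ deserves more weight, especially for cognitively demanding sensory integration tasks. The ten-point gap between patient groups is about two-thirds of a standard deviation. Assuming a rough correlation of 0.3, it could add 0.2 standard deviations to non-remitters' scores, against a Tukey threshold of about 0.32 at these sample sizes. A small tilt is therefore plausible, but would more often than not be nonsignificant. Reflex abnormalities depend much less on comprehension, so IQ is unlikely to account for their excess.

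Primary signs should be highest in non-remitters, significantly above both other groups if the true excess is moderate, with remitters near or somewhat above controls. Sensory integration scores should be raised in both patient groups relative to controls, probably without a significant difference between them. Any slight non-remitter excess on that subscale should be checked with IQ adjustment before being linked to course.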